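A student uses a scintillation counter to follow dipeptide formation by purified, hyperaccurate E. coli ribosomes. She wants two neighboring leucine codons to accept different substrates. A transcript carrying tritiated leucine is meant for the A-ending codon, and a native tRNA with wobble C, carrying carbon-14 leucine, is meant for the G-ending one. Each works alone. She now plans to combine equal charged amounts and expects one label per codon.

**Why might both labels appear at the A-ending codon?** The stronger native tRNA can invade the transcript's codon. Hyperaccurate ribosomes refuse anticodon G opposite a third-position A, but still permit C.

**What should she change?** She should use transcripts for both readers so that they compete evenly, and keep her ribosomes.

**How can she tell whether it worked?** Since evidence on such mixtures is limited, she should test both codons with both tRNAs present, convert channel-corrected dipeptide counts to moles and divide each label's amount by the total.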